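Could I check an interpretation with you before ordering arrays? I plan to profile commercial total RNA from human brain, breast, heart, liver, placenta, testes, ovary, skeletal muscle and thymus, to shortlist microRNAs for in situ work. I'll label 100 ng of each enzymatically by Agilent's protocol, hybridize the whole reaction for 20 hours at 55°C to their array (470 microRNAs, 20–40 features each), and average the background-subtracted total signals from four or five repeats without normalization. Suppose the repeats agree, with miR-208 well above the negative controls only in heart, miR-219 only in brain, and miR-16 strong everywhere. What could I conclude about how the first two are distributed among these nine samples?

I'd begin with what is being compared, which is each microRNA against itself across nine samples. Probe affinity and sequence preferences in labelling should be much the same in every tissue, so they would complicate comparing miR-208 with miR-219 but would not make either appear in just one sample.

Could skipping normalization create the pattern? Equal masses of total RNA needn't contain equal amounts of microRNA, and some commercial preparations lose small RNAs during purification. But to explain this result, eight samples would have to be depleted enough to hide a clear signal, and strong miR-16 everywhere argues against that. Heart and brain also check each other, because a general advantage for the heart sample couldn't make miR-219 appear only in brain. Modest differences in overall signal could change the numbers, but I can't see them producing these opposite patterns.

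I also wonder about cross-hybridization, since repeats would reproduce it faithfully. It would take a closely related, sufficiently abundant RNA confined to the same tissue. These probes and the 55°C hybridization discriminate well against all but very similar sequences, and cardiac miR-208 and neural miR-219 fit established biology, so I have little reason to suspect an unrelated source.

I would therefore conclude that, among these nine samples, miR-208 is enriched in heart and miR-219 in brain, with each below the array's detection limit in the other eight. That doesn't establish complete absence elsewhere, since bulk RNA can dilute a rare expressing cell type. Both are sensible choices for your shortlist, and I'd go ahead with the arrays, then use heart sections for miR-208 and brain sections for miR-219 to find which cells carry them.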